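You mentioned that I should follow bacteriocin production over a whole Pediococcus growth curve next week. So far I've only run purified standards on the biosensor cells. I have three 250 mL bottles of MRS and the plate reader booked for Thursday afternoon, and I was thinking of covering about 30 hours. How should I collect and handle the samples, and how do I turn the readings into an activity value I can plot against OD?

Collect and freeze supernatants beforehand, then assay dilution series together on Thursday.

1. Grow a preculture on Monday, ideally three from separate colonies. On Tuesday morning, reserve some sterile MRS, inoculate each bottle to OD600 0.05 and incubate statically at 30 °C.
2. Mix and withdraw 2 mL every two hours through 12 hours, then at 24 and 30. Record pH and OD, diluting above 0.5. If the overnight gap matters more than triplicates, start one bottle 12 hours later.
3. Spin at 10,000 g for five minutes. Adjust supernatants to assay pH with NaOH, noting the added volume, since lactate at low pH kills sensor cells and buffer alone may not cope. Heat at 80 °C for ten minutes and freeze duplicate aliquots at −20 °C in low-binding tubes.
4. Make eight twofold dilutions in assay buffer, checking that the strongest leaves the pH unchanged. Use your usual biosensor timing, with standards, untreated cells, fully permeabilised cells and MRS acidified with lactic acid, then neutralised, on each plate.
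5. Subtract matching cell-free blanks. If your sensor uses pHluorin2, acid can erase its 400 and 480 nm excitation peaks, faking or hiding activity. Also excite at 440 nm, which should read below their mean. Otherwise, recheck pH and repeat.
6. Scale responses between the untreated and permeabilised controls, and interpolate the dilution giving 50%. Divide that dilution factor by the sample volume: 1:32 using 0.1 mL gives 320 units/mL.

Plot activity and OD against time, then activity against OD. A late decline commonly reflects proteolysis or adsorption to cells. Allow about four plates, and read a late sample first to check your dilution range.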